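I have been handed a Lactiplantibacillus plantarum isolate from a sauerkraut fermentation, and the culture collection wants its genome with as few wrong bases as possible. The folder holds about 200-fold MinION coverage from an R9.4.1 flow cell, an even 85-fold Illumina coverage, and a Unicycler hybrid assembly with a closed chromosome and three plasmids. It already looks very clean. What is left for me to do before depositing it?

I should run medaka once, with the model matching our basecaller, and then four rounds of NextPolish with the Illumina reads. Short reads alone could leave dozens of errors, probably because they map ambiguously in repeats that long reads can repair. Medaka may push the count into the thousands, so I must never deposit that intermediate. Its mistakes are mostly homopolymer indels, which NextPolish readily clears, and I expect only a handful to remain. That is unconfirmed for this species, so I will also polish without medaka and check disagreements against both read sets.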